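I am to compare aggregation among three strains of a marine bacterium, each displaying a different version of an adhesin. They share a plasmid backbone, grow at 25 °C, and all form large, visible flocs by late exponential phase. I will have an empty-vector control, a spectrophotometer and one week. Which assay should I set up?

Settling is the obvious choice, though it reports an event some way downstream of adhesion, and such readouts go silent if an intervening step fails. Kidney cells on a chip can die without releasing more of their injury marker, possibly because its shedding is reduced. Likewise, an adhesin can hold packed bacteria together without ever assembling suspended ones into anything that sinks.

To be missed that way, though, a strain has to fail to make clumps. All three of mine make big ones unassisted, which puts them squarely where settling works. I have no need to force them together.

I'll match culture densities and volumes, stand identical tubes undisturbed, and sample OD600 at a fixed depth over four hours. I'll express readings as fractions of the starting value and compare the curves across three independent experiments.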